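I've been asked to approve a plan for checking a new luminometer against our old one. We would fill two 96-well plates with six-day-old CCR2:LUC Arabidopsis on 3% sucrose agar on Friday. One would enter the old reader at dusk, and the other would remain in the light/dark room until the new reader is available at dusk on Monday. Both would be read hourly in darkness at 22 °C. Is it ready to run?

I'm treating these plates as identical standards, yet one will be stored and the other used fresh. A living standard changes during storage, and matching the settings afterwards won't undo that. I'm reminded of mouse melanoma cells, which form poorer tumours after being left to grow crowded, although they still pass a viability test. They have probably shifted to a slower-growing state.

Here the weekend is confounded with the instrument. Flatter traces on Monday's plate would look like a poor detector, and later peaks like a timing fault.

I should expect both from the plants alone. Light/dark cycles in the wells weaken the subsequent rhythm and delay it by about an hour apiece, and three leave roughly a quarter of seedlings unfittable. The cause isn't known.

I'll ask for both runs to start on Monday, with sowing moved back three days. We'll entrain on growth plates, load both assay plates late that afternoon, and record from dusk. For each reader, I'll list the failed fits and include them as 1 in the mean relative amplitude error.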